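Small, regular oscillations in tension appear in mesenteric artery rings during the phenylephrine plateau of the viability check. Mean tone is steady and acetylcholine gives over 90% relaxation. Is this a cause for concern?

No, this is vasomotion, which is common in healthy mesenteric arteries contracted with phenylephrine. It reflects synchronised calcium oscillations in the smooth muscle and is often supported by an intact endothelium. With steady mean tone and over 90% relaxation to acetylcholine, your rings are fine to use.

Measure tension as the average over several complete cycles, typically 30 to 60 seconds, and use the same approach for every ring. If the oscillations become large enough to obscure small responses, try U46619, which often gives a steadier plateau, and keep the same constrictor throughout that series.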